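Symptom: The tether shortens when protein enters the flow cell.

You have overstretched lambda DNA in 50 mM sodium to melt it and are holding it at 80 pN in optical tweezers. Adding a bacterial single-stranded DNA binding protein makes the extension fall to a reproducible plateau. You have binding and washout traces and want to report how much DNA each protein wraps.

Overstretched DNA usually still contains both strands, one taut and the other largely peeled and slack. A protein that couples them halves the tension on the taut strand, shortening the tether without wrapping anything.

Calculate that signal first, as x(F) − x(F/2), where x(F) = L[coth(2pF/kT) − kT/(2pF)](1 + F/S). Fit bare single-stranded DNA in your buffer. Typical values are L = 0.565 nm/nt, p = 0.72 nm and S = 800 pN, with kT = 4.11 pN·nm. At 80 pN, complete coupling predicts about 0.05 nm/nt. A match makes coupling the leading explanation, although the evidence is indirect. A smaller drop could be partial coupling, so convert neither into wrapped length.

Next, attach both beads to one strand, digest the other with exonuclease, check the bare tether against the model, and repeat at the same force in the same buffer. If most of the shortening disappears while binding and washout rates indicate high occupancy, it depended on the second strand. Assess wrapping on the single strand at several forces, because tension suppresses compaction.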